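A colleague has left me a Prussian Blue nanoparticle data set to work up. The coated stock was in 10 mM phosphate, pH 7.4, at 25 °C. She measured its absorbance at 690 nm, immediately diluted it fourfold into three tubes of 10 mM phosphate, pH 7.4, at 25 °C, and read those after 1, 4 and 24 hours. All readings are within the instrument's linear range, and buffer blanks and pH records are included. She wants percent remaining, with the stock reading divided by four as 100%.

I first need to decide whether the stock reading is a fair reference. It would be unfair if the particles had gone from mildly acidic water into neutral buffer. That transfer reversibly moves the band to shorter wavelengths and cuts its height by about a fifth in seconds, which is easily mistaken for decomposition. In that case, the reference has to be read in the buffer just after mixing.

Here the stock was already in 10 mM phosphate at pH 7.4, and it went into the same medium at the same temperature. There was no pH change to cause a step. She also measured the stock right before diluting it, so it represents the starting material. Her reference is sound, and I will use it as she proposed.

1. I will subtract the buffer blank from the stock reading and from every tube reading.
2. I will divide the corrected stock absorbance by four to get the starting absorbance, A(0). This scaling is appropriate because the readings are in the linear range.
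3. For each tube and time, I will calculate percent remaining as 100 × A(t) / A(0), using the 690 nm values throughout.
4. I will look through the pH records to confirm that the buffer held, as drift can alter absorbance without any change in the amount of material.
5. I will average the three tubes at each time and plot the means with their standard deviations.

No correction factor or repeat run is called for. Provided the pH stayed steady, I can read a decline in the usual way, as loss of Prussian Blue during the incubation.

In my summary I will say that absorbance is a proxy for intact particles and that the percentages are relative to the stock at the time of dilution. They say nothing about any degradation that happened while the stock was sitting in buffer beforehand.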